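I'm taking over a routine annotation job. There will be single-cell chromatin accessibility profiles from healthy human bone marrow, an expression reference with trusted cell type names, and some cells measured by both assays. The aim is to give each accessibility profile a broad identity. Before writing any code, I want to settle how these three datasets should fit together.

The doubly measured cells are my bridge: their RNA connects to the reference, and their ATAC connects to the query. My main decision is how to represent that ATAC. Peaks are standard, yet in this tissue they produce more broad-type mistakes than gene activity, whether the transfer uses Seurat or partial least squares. Given gene activity, those tools make errors at similar rates, so I'll stay with Seurat.

That means tallying fragments per gene in bridge and query, with matching gene definitions and normalization. The body plus 2 kb upstream will do, although it's a custom and may not be optimal. I'll derive the bridge's ATAC reduction from those tallies, project the query onto it, and carry the labels across.

I suspect the benefit comes from smoothing sparse counts, but that hasn't been confirmed. Better tuning or a bigger bridge might close the gap. I'd return to peaks if they reliably equalled or beat gene activity on our own held-out multiome batches. Until then, I'm keeping the bridge and feeding it gene activity.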